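When two materials send light into one channel, the detector cannot tell you whose it is. Consider the skeletal springs of froghoppers. Their rubbery protein, resilin, fluoresces blue, but so does the cuticle around it, and counting everything blue tends to exaggerate the resilin. Microscopists separate the two by staining the resilin another colour. Keep that in mind as we turn to teeth.

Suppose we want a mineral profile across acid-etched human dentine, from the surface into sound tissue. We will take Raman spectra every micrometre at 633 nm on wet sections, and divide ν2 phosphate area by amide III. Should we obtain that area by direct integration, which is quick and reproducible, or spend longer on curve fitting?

Once more we have interwoven materials, and a total would award one the light of both. Apatite stands where resilin stood, with collagenous matrix as the cuticle. In bone, that matrix gives a shoulder near 393 cm⁻¹. Dentine is similar enough for us to suspect it too, in which case integration would understate the mineral lost to etching.

I would choose fitting, since a spectral offset can do for us what the stain did. First measure EDTA-demineralised dentine, which should show a shoulder at 380–410 cm⁻¹ if the suspicion holds. If so, neither count that stretch as mineral nor anchor your baseline in it. Fit 375–500 cm⁻¹ with an organic Gaussian near 392 cm⁻¹ alongside four phosphate Gaussians, and build your profile from the phosphate sum alone.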